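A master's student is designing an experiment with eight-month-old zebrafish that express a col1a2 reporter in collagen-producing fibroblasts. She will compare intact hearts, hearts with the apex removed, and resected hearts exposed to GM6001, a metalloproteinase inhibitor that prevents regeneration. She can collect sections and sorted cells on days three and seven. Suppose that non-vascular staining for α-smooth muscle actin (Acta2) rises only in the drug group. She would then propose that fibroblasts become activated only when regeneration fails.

The customary approach equates Acta2 staining with fibroblast activation, but it overlooks fibroblasts that respond without Acta2 and includes stained cells of unknown type.

Question 1. Would flat Acta2 in the regenerating hearts show that their fibroblasts are resting?

It would not. After resection in adult zebrafish, reporter-positive fibroblasts grow in number although non-vascular Acta2+ counts are not raised at three or seven days. Switching to acta2 RNA would not help. In fibroblasts measured together with epicardium, the heart's outer layer, it is not raised at three, seven or fourteen days.

Question 2. What should she measure to judge activation?

She should count reporter-positive cells in equivalent regions on days three and seven. She should also measure postnb and fn1a/b, activation genes that rise strongly in the combined epicardial and fibroblast population after this surgery. Each result needs comparison with intact hearts. This change of readout matters most, because it reveals the response her proposal denies. She should not identify fibroblasts from col1a2 RNA alone, as the heart's inner lining also transcribes the gene.

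Question 3. How should she handle the extra stained cells under GM6001?

She should label Acta2, the reporter and nuclei together in a few day-seven hearts from every group. After confirming that vessel walls stain, she should exclude them and score around 650 cells per heart in the lower ventricle. A rise mainly in double-positive cells would justify counting those as activated fibroblasts. In GM6001-treated resected zebrafish hearts, however, the additional Acta2+ cells lack the reporter. They are probably another cell type, though fibroblasts missed by the reporter remain possible. To identify them, she can first try tcf21 for fibroblasts and epicardium, and fli1a for vessel and heart lining. She should list them as reporter-negative Acta2+ cells and decide about activation from reporter counts, postnb and fn1a/b.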